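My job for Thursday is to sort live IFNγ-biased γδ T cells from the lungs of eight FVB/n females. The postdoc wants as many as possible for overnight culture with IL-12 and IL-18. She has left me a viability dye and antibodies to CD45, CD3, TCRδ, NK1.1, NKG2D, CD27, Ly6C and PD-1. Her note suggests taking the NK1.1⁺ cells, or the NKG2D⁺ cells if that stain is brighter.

Neither suggestion fits these mice. NK1.1 earned its reputation in C57BL/6J, where it is higher on the CD27⁺ IFNγ-biased subset. FVB/n shows the opposite pattern, and because Vγ6⁺ cells are the largest lung subset, my NK1.1⁺ tube would probably be mostly IL-17-biased. NKG2D is higher on CD27⁻ cells in both strains.

Eight lungs should give about 40,000 γδ T cells, with CD27⁺ cells in the minority, so I cannot afford unproven gates. I will go from live singlets to CD45⁺ CD3⁺ TCRδ⁺ cells, then split on CD27 using its fluorescence-minus-one control. Every CD27⁺ cell gets collected, whatever its NK1.1 signal, and CD27⁻ cells go into a comparison tube. I will not exclude NK1.1⁺ cells either, since neither side of the CD27⁺ gate is known to secrete more IFNγ. Ly6C is promising but can wait until I validate it.

Afterward I will check that CD3-bright, PD-1-high cells, the likely Vγ6⁺ contaminants, are rare. A little of each tube gets PMA, ionomycin and brefeldin A for three hours, followed by IFNγ and IL-17A staining.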